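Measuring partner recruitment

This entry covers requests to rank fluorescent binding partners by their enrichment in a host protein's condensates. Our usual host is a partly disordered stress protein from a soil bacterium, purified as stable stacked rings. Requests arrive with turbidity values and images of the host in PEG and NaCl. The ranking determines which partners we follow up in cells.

1. Disassemble the host in urea before it sees PEG or salt, and keep enough urea present to stop it reassembling. Rings can hold their flexible regions folded and clump when crowded. Partners stuck to those clumps look enriched but tell you nothing about recruitment into droplets.

2. Set the amount by titration. Light scattering should show dissociation while circular dichroism shows a surviving core, although some helicity will go. Use the lowest such concentration, because urea weakens droplets. Stop if the core unfolds first or if condensation requires oligomers.

3. Count the urea in both solutions, or dilution may restore the rings. When the premix supplies fraction f of the volume, the remainder needs (final urea − f × premix urea)/(1 − f). For 3 M, combine 25 µL of 64 µM host in 4 M urea with 25 µL of 2 M urea, 200 mM NaCl and 20% (w/v) PEG 8000. Buffer both with 20 mM HEPES, pH 7.6. This recipe is based on only one protein, so adjust it using step 2.

4. Work at room temperature, recording turbidity at 350 nm at five minutes and DIC images at fifteen. Accept only samples with spherical droplets, since cloudiness also comes from rings and aggregates.

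5. Run the host in plain buffer, urea alone and PEG with salt beside the complete mixture, to see what each contributes. Where available, crowd an assembly-defective mutant without urea. Its droplets indicate that freeing subunits is sufficient and denaturation is unnecessary.

6. Vary host and salt concentrations to find reliable droplet conditions. Prefer the mutant, as urea probably understates condensation.

7. Check fusion, wetting or photobleaching recovery, because spheres may have partly gelled.

8. Now add partners and compare fluorescence inside and outside droplets, ideally with the mutant, since urea can disturb partner folding and binding. Treat the ranking as a guide, because it does not prove that condensates exist in cells.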